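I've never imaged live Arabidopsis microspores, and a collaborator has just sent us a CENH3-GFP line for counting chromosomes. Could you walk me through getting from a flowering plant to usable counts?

You'll be releasing microspores from young buds and counting GFP dots through each nucleus. A diploid plant gives five per spore, while unreduced spores or those from a tetraploid give ten. Bud stage matters most, so spend your first session finding it. Aim for late uninucleate spores, before division turns the dots into doublets. Younger ones can carry a green autofluorescent dot that mimics a centromere, and may not be labelled yet if the promoter is WOX2. Ask your collaborator which promoter drives the marker and whether the line is homozygous, since both affect which spores light up.

- Take a healthy inflorescence from a recently bolted plant, plus one from wild type, and keep them on damp paper.
- Under a dissecting microscope, line up closed buds from about 0.5 to 1 mm long. Start with those whose anthers are still pale green, as yellow ones are generally too old.
- Put the anthers from one bud in about 10 µl of 50 mM phosphate buffer at pH 7. Open them with fine needles, remove the debris and lower a No. 1.5 coverslip without squashing. Image within about 20 minutes.
- In brightfield, look for separate, enlarged spores with a visible wall and a large vacuole. Groups of four or small, thin-walled spores mean you need a larger bud, while large grains with dense contents mean a smaller one.
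- Use a 60x or 100x immersion objective, with 488 nm excitation and emission at about 500 to 530 nm, or a widefield GFP filter set. Keep the light low and collect stacks through the whole nucleus at 0.3 to 0.5 µm steps, with roughly 0.1 µm pixels.

Count in Fiji by stepping through the slices, because projections merge dots. Score 20 to 30 intact, late uninucleate spores per plant and take the mode for ploidy. Occasional fours are normal overlap, and tetraploids often show eight or nine. Measuring rare abnormal spores takes several hundred.

The false dot and the timing may not be the same in every line or setup, so check the wild-type buds at identical settings. Choose a stage where they show only wall autofluorescence and the reporter dots are clear. If you see no dots or just one, try the next older buds, and if wall glare swamps the signal, narrow the emission band before going younger. Once a bud works, note its length and position so you can go straight to it next time.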